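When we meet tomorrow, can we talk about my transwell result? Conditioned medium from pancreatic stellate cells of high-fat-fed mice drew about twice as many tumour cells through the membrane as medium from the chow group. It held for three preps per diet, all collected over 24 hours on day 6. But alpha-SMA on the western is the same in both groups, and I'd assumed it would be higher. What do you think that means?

Yes, let's go through it tomorrow. My best guess is that the diet has changed what the cells secrete without changing alpha-SMA. That marker reflects the contractile programme and says little about chemokine output, so your results don't conflict, and a twofold effect across three preps per diet is worth pursuing.

I'd consider these explanations, in this order:

1. The high-fat cells may be more inflammatory or secretory. Run qPCR for Il6, Cxcl1, Cxcl12, Ccl2, Lif and Hgf, then confirm hits in the medium by ELISA. A cytokine array is a good alternative if nothing stands out.
2. Alpha-SMA may have levelled off in both groups. Culture on plastic gradually activates stellate cells and could hide an earlier difference. Staining on day 2 or 3 would show that, and a lysate dilution series will tell you whether the western is saturated.
3. The high-fat wells may contain more cells. A western loaded by equal protein would hide this, although the medium would be stronger. Compare cell counts or total lysate yields, and adjust the medium to cell number if they differ.
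4. The medium may be improving tumour cell growth or survival. This matters most if the transwell runs for 24 hours or longer. Count tumour cells kept in each medium for the same period, and shorten the assay if they differ.
5. The mix of cells may differ. Gradient preps can carry substantial mesothelium, though whether diet changes its share is uncertain. Add Msln and Upk1b (mesothelial) and Dpt (fibroblast) to the qPCR. If the balance differs by diet, repeat with sorted SCA1-positive fibroblasts.

Check cell numbers first, since you may already have the data, then do the qPCR. If a candidate emerges, neutralise it in both media alongside an isotype control and see whether the gap closes. Putting the same conditioned medium in both chambers will also separate directed migration from generally increased motility.

Please bring the migration counts for each prep, the uncropped blot, any protein yields, and the serum concentration used during collection. Meanwhile, freeze leftover medium in single-use aliquots at minus 80°C, so that we can test the same batches that gave you the effect.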